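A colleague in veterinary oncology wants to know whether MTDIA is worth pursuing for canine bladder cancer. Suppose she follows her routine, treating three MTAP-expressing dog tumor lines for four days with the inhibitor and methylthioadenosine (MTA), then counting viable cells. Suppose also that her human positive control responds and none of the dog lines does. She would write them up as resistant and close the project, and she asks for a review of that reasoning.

The proposed conclusion goes beyond the experiment. Human prostate cancer lines treated with MTDIA and MTA also appear resistant after four to six days, yet they are inhibited at nanomolar doses by day 12. Their IC50 moves by more than a thousandfold from day 4. It is not established whether canine bladder cells share this delay, so her early negatives should be treated as unresolved. The positive control demonstrates working drug, but gives no assurance that the dog cells had enough time.

The most important revision is to extend treatment to 12 days, as follows.

1. Plate each line in triplicate in six-well plates. The prostate conditions are a reasonable starting point: 125,000 cells in 2 mL RPMI with 10% fetal bovine serum and 1% penicillin-streptomycin.

2. The next day, begin vehicle or MTDIA at 1 nM to 1 mM, each with and without 20 µM MTA. Prostate cultures need that supplement to respond even in the long assay.

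3. Include wells receiving only MTA, so that growth inhibition by the supplement is not credited to the drug.

4. Supply fresh medium and compounds at 48-hour intervals.

5. At 96-hour intervals, trypsinize, count about 2% of each culture by trypan blue exclusion, and transfer the remainder to a larger vessel.

6. Calculate absolute IC50s on days 4, 8 and 12, taking the dose that reduces the count to half of the matching control. Give the exposure time and MTA concentration beside each value. A negative on day 8 is not grounds for stopping, since a sensitive line can still be missed then.

She should keep the project open for this run. Any line with clearly fewer cells under the combination than under MTA alone should go forward. Only lines that remain unaffected at the end should be set aside, described as nonresponsive after 12 days with 20 µM MTA.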